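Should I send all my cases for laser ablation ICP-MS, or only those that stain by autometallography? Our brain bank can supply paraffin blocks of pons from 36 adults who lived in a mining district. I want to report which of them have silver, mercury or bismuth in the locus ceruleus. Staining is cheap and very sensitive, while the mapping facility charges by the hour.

What stands out is that you want to know which people contain the metals, so your negatives have to be trustworthy too. Map all 36, and stain them all as well.

Although autometallography is the more sensitive method, about half or more of the cases it calls negative in adult paraffin locus ceruleus show silver, mercury or bismuth on ablation. Silver is the commonest. The cheaper option would record all those people as negative. Screening in the opposite direction also fails, as a stained case can map none of the three.

1. Cut adjacent sections from each block, keeping track of left and right, and save spares.
2. Stain one section, score it and use it to locate the nucleus.
3. Ablate the same side on its unstained neighbor, whatever the score. Metal varies between sides.
4. Include a positive control and a processing blank. Measure both silver-107 and silver-109 alongside mercury and bismuth, since contamination or interference could add silver signal.
5. Accept signal that follows the anatomy and exceeds the blank, with the silver isotopes near their natural ratio of 52 to 48. Suspect artefact if it appears in the blank, lies only at edges or has the wrong ratio.
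6. Report each person as positive by both methods, by map only, by stain only or by neither.

Where both are positive, the map supplies only candidates for the metal in the grains. Even with silver alone on the map, the grains could hold mercury below the mapping limit. Before attributing them to silver, treat an adjacent spare with potassium cyanide to remove silver, following your institution's cyanide safety procedures, and repeat the stain. Grains that vanish support silver, and grains that remain point to mercury or bismuth.

Ask the facility to quote for 36 maps plus controls.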